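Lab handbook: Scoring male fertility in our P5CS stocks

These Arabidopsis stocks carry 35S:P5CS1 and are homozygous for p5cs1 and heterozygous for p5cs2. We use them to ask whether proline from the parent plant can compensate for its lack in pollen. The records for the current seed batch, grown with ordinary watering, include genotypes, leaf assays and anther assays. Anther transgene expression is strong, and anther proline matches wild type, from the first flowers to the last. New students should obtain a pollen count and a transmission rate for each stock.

1. Read the flowering-stage records before choosing a watering regime. Some 35S:P5CS lines express well as rosettes and then lose both expression and proline, which biases the test toward no rescue. Those lines call for 100 mM NaCl twice a week once flowering begins, with salted controls. Our stocks keep their anther expression and proline to the last flower, so that treatment is unnecessary.

2. Water normally and avoid stress. Salt alters native proline metabolism and can harm pollen, and here there is no lost supply for it to restore.

3. Raise genotyped transgenics beside wild type and the untransformed mutant. These controls define healthy and unrescued pollen under the same conditions. Add a line with pollen-specific P5CS expression to show that your assays can detect rescue.

4. Take three or more inflorescence samples from each group and measure free proline. This ties the supply to the plants you actually score. Assay isolated pollen too when material allows, since an anther measurement includes the wall tissues.

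5. Record the fraction of aberrant grains for each plant. Half the grains inherit both mutations, so a value approaching one half indicates no rescue, while a value near zero suggests full rescue.

6. Cross each group as the male onto wild type, and divide the number of progeny carrying p5cs2 by the total genotyped. Grains can look normal and still fail to fertilize. Unrescued plants almost never pass on the allele, whereas fully rescued plants pass it to half their progeny.

7. Limit the conclusion to tissues where the promoter works, as shown by a GUS reporter. A negative result in these stocks is informative, but extending it to every tissue around the pollen requires a tapetum driver as well.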